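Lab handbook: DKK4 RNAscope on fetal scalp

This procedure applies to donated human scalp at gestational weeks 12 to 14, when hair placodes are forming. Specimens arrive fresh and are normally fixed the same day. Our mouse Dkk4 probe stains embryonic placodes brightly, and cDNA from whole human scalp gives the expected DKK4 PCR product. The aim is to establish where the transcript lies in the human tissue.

1. Plan for blank placodes. Native human DKK4 is essentially undetectable in situ, and PCR amplifies traces too scarce to stain.
2. Fix one piece immediately, because culture induces DKK4.
3. Co-stain for EDAR to locate placodes and confirm RNA preservation.
4. Validate the probe on pieces cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. Vehicle controls should stain only weakly.
5. If stimulated pieces stain and native placodes do not, report "below detection", since trace expression remains possible. If both are blank, troubleshoot the probe and stimulation.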